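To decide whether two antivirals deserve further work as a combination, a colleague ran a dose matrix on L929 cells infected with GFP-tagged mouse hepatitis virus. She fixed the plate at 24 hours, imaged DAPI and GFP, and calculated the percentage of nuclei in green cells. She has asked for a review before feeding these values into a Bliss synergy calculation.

The infection score needs checking before any synergy is calculated. Cells fused by this virus lose GFP rapidly as they die, and by 24 hours some remain attached as dark clusters of nuclei. Her score counts these as uninfected. The undercount is probably greatest in vehicle wells, which anchor every inhibition value, so both the Bliss expectation and the observed combination effect could shift.

She should identify syncytia without using GFP, by merging closely spaced DAPI nuclei and filtering by cluster size. Suitable cutoffs capture hand-marked syncytia and almost nothing in uninfected wells of similar density. Overlaying the GFP mask will show how many were missed, which matters because the size of this bias is unknown.

Next, she should take the fraction of nuclei in either mask, counted once, and calculate inhibition as 100 × (vehicle − treated) / (vehicle − uninfected). The synergy map should appear beside syncytium count and area, GFP area and cell number. Uninfected wells given both drugs will help exclude toxicity and drug-induced clumping.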